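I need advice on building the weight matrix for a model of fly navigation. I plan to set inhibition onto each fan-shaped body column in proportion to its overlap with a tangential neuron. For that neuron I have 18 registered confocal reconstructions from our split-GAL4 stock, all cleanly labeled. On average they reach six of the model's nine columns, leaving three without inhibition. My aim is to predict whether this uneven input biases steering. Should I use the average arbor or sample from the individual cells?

Either choice gives you empty columns, and your steering prediction may depend entirely on them, so first establish that they are empty in other flies. The 18 reconstructions share a driver, and a driver can apparently leave its neurons with shortened arbors. Averaging and resampling both preserve that error. Clean labeling shows what grew without showing what would normally grow. If this neuron usually reaches all nine columns, your matrix omits a third of its targets and turns broad inhibition into local inhibition.

Begin by calculating arbor width over layer width for each cell and checking the edges against the neuropil counterstain. Be wary of variable stopping points that follow no boundary, but do not take uniform ones as proof.

Then examine the other cell types in this stock, including those in crowded brains you did not reconstruct. If several are shorter than their counterparts in other lines, the stock is implicated.

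Most importantly, obtain the neuron's shape from a separate source. For a modeler, the quickest is probably an electron microscopy reconstruction from a different genotype. Otherwise use another driver, ideally with neither hemidriver in common, under the same reporter and protocol. Recognize the cell by its soma, tract and remaining arbors, without using column coverage.

Build the matrix according to what you find. If partial coverage is reproduced, keep it. If the same neuron spans the layer, use all nine columns. If you have no confirmation, run both versions with the other settings fixed, and state that six columns is a line-specific figure that may be too low. A bias that appears only in the partial version must be presented as conditional on unconfirmed anatomy.

In the methods, give the number of lines as well as the 18 cells. Treat a form seen only in this stock as putative, and do not add a separate cell class just because an arbor is short.

There is little evidence on how often this happens or how much arbor is lost, and the suspected toxicity is untested. No fixed scaling factor can therefore replace the independent check.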